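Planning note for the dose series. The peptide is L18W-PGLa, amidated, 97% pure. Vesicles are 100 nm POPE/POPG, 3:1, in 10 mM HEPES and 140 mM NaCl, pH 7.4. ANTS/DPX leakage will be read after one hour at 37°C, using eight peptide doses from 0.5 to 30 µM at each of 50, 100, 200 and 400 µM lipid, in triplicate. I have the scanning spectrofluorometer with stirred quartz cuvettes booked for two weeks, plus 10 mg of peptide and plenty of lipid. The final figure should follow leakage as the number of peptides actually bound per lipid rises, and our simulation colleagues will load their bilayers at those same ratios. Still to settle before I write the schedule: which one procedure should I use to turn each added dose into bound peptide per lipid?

With four lipid concentrations, I could take the dose giving equal leakage at each, plot it against lipid, and read bound peptide per lipid from the slope. That costs nothing extra, but it requires vesicles that leak independently, so that the same loading gives the same leakage at every lipid concentration.

That is reasonable for well separated phosphatidylcholine vesicles. Mine are three quarters POPE, which is weakly hydrated and favours fusion, and a cationic peptide will neutralize the POPG that keeps them apart. Some leakage could therefore come from vesicle contacts, which become more frequent across my eightfold lipid range. I might get straight lines with wrong slopes, and the simulations would inherit the error. I need binding measured independently of leakage.

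Could I separate free peptide physically? Vesicles of 100 nm pellet poorly, and filters can adsorb amphipathic peptides. A borrowed partition coefficient is no better, since affinity falls as the surface charge is neutralized.

The tryptophan reports membrane contact through its blue shift, whatever causes the leakage. ANTS and DPX would interfere, but I can leave them out. Aggregates would scatter light, which undermines a single wavelength reading more than a fit of the whole band. The lowest doses will be noisy, but 10 mg of peptide is ample for repeats.

I am fairly confident in that route, so I will use tryptophan emission spectra on dye-free vesicles at the same peptide and lipid concentrations, after one hour at 37°C. I will fit each as a sum of free and fully bound reference spectra, then multiply the bound fraction by dose over total lipid. I will limit scattering with crossed polarizers and vesicle blanks, and accept the bound reference only once extra lipid stops shifting it.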